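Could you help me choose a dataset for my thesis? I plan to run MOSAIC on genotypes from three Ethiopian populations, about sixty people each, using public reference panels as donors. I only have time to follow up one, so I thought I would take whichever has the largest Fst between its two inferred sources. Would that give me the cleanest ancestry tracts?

That ranking would tell you very little. When MOSAIC is fitted to real human populations, source Fst has almost no relationship with expected local ancestry accuracy. A better guide is Rst, which asks how differently your donors relate to the two sources. It accounts for roughly a tenth of the variance in expected accuracy, so read the two together.

For each population, assign segments to their likeliest ancestry to build partial genomes for sources a and b. Set aside any fit with barely any minor ancestry, because Fst estimation fails there. Estimate Weir–Cockerham Fst, written F, from each source to each panel p, and calculate:

Rst = mean over panels of [F(a,p) − F(b,p)]² / (0.5 × [F(a,p) + F(b,p)]).

Then take the haploid ancestry probabilities X at G positions and average this over ancestries:

E[r²] ≈ [ΣX² − (ΣX)²/G] / [ΣX − (ΣX)²/G].

Expect true accuracy to be lower than that figure. Rst has no established pass mark, so compare your three candidates with one another, and build the thesis on the one best supported by E[r²] and Rst jointly.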